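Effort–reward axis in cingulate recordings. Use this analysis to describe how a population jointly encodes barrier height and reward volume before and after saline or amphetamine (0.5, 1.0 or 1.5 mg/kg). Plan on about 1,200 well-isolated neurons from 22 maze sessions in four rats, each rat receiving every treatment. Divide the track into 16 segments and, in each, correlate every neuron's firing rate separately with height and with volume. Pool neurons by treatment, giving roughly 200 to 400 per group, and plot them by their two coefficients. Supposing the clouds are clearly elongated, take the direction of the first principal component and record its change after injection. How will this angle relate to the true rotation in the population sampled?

Each neuron contributes a point whose coordinates describe its tuning to height and volume. The first principal component follows the long axis of these points, and so summarises the dominant combination of the two signals. Since both coordinates are correlations, they share a scale and need no further standardisation.

Unequal group sizes might seem able to create differences between doses. Sample size, however, affects the precision of this direction without systematically turning it. For a cloud with three times as much variance along its long axis as across it, the standard error is roughly 3.5 degrees with 200 independent neurons and 2.5 degrees with 400. A before-and-after difference would carry about 5 and 3.5 degrees respectively, or less when the same neurons are paired, and somewhat more if neurons within sessions behave alike. That one or two degrees of difference in precision cannot produce a consistent, sizeable rotation. The direction would become unstable in a nearly round cloud, but these are clearly elongated.

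Noise in the coefficients is another candidate, since it flattens an ordinary regression slope. Here both coefficients come from the same trials and have similar errors. With height and volume crossed in the usual way, those errors are also nearly uncorrelated, so they widen the cloud about equally in all directions and leave its axis in place. Only a substantial correlation between height and volume across the analysed trials would tilt it, and the trial counts will readily show whether that occurred.

The measured change should therefore track the true rotation in the sampled population, with little systematic bias and an uncertainty of several degrees per segment. Angles should be compared modulo 180 degrees, because a component's sign is arbitrary, with intervals obtained by resampling sessions within rats. The rotation under each dose, minus that under saline, then estimates the drug's effect on the joint effort–reward axis.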